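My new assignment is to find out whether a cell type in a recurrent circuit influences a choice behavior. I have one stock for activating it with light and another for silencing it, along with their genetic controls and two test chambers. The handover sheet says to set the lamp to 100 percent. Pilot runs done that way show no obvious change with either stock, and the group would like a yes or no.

The sheet assumes that the most light gives the most decisive test. I can't rely on that. Either manipulation could affect choices at a low dose and fail to at the highest, and activation could even switch direction. The pilots leave all of that unexplored, and would do so even with tiny error bars.

First, and most important, I'll spread the doses widely, starting with 1, 5, 20 and 100 percent. Each driver and opsin needs its own series. If only the dimmest level works, I'll go lower still.

Second, every level gets genetic controls, since a change in brightness can shift choices without any opsin. The lamp will be on only during the event I'm asking about.

Third, I'll write down irradiance at the animal, pulse frequency, duty cycle and duration, varying just one. Mean irradiance equals peak irradiance multiplied by duty cycle. I must measure both chambers, because different diffusers would make the same percentage a different dose.

Fourth, I'll take the experimental mean minus the control mean at each level, attach a confidence interval and correct for the number of comparisons. To say that the effect depends on dose, I need the genotype-by-dose interaction. One level reaching significance is not enough.

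Fifth, I'll examine locomotion, because an animal that can barely move gives a meaningless choice score.

Sixth, I'll rerun any effective dose with fresh animals. If possible, I'll also record the cells at a dose that works and one that doesn't.

I shouldn't assume dim light will win. Bright light works well for some neurons, and the evidence for vanishing effects is narrow. The group will see every dose. A reproducible effect means yes, under those conditions. "Not required" needs negligible silencing effects across the series plus verified inhibition. Today I can say only that we detected nothing at 100 percent.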